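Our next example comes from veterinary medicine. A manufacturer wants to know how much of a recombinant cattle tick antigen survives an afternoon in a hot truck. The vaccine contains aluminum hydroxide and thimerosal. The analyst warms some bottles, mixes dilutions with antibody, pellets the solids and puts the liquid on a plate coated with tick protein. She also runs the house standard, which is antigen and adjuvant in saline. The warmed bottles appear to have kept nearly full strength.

The bottles contain thimerosal, and the house standard does not. Because thimerosal is soluble, pelleting leaves it in the liquid she puts on the plate. There it may reduce the highest attainable color and alter the curve's steepness, seemingly through an effect on the coating protein or antibody. Less color means more antigen in a competition assay, so her reassuring answer could be partly artificial.

What should she do? She should take a continuously refrigerated bottle from the same batch and dilute it alongside the warmed ones. She fits a four-parameter logistic to that bottle, then carries its top, bottom and slope into the warmed fits, letting only the midpoint concentration move. One hundred times the cold midpoint divided by the warmed midpoint gives the percentage left. A doubled midpoint means half remains.

We have little evidence for tick protein or aluminum hydroxide, so she should confirm that the shapes agree and test antigen-free placebo for interference. Her comparison also misses damage done upon adding thimerosal, so she should keep a preservative-free arm with its own cold control.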